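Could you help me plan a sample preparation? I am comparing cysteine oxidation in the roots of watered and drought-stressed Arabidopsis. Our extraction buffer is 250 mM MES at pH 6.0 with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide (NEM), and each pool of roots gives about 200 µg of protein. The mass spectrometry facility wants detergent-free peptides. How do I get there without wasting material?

Use SP3, in which ethanol drives protein onto carboxylate magnetic beads, and load your extract at pH 6.0 just as it is. A sensible starting expectation is that about 90% or more will bind.

You will find protocols asking for pH 7 or higher, and it may seem that negative beads should repel SDS-coated protein. Charge is a poor guide here, probably because ethanol loosens the detergent and aggregates the unfolded protein onto the beads, while the concentrated MES screens repulsion. Adding base would give up the mild acidity you chose to protect thiols.

1. Extract with NEM, leaving it out of the total-thiol controls. Shear the DNA so that it cannot hinder binding, and heat at 55 °C for 30 minutes. The NEM can stay in the sample.
2. Mix 200 µg of protein in 200 µl with 40 µl of beads at 50 µg/µl for five minutes.
3. Add 400 µl of absolute ethanol and shake for five minutes. After two minutes on a magnet, remove and save the liquid.
4. Rinse the beads twice with 80% ethanol.
5. Digest on the beads in 50 mM HEPES, pH 7.7, with 2 µg each of trypsin and Lys-C. Collect the peptides, elute again and combine.

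The support for this comes from albumin and mammalian lysates, so try a spare root pool first. Multiply the protein concentration of the saved liquid by its volume, about 640 µl, and divide by 200 µg to get the fraction that escaped. Prepare the standards in the same buffer and ethanol mixture, or compare on a gel. If far more than 10–20% escaped, examine assay background, ethanol proportion, bead quantity and shearing before you question the pH.

Assay the peptides separately. Recovering about half the input is compatible with good binding, because washing, digestion and elution also cost material.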